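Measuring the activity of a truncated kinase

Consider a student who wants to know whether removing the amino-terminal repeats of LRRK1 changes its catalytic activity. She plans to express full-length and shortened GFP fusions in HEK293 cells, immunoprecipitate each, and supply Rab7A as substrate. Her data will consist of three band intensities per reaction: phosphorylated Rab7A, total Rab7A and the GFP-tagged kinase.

The phospho-Rab7A band in such an experiment is generated in the tube, by enzyme that has been through extraction and washing. It therefore reflects the preparation as well as the construct. The GFP band records only how much protein reached the beads.

For LRRK1, detergent affects these two signals differently. Similar amounts of GFP-LRRK1 are recovered in 1% Triton X-100, 0.3% CHAPS and 1% digitonin, but the Triton preparation is less active. With a conventional Triton buffer, the student's full-length reference would read too low even though the pull-down looked successful.

The correct procedure is to lyse both cultures in 0.3% (w/v) CHAPS with phosphatase inhibitors and to omit Triton from every later step. Washed beads are incubated for 30 minutes at 30 °C with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate, alongside a kinase-inactive background control. Working within the linear range of reaction and blot, she should then judge the truncation by comparing (phospho-Rab7A / total Rab7A) / GFP signal between the two CHAPS preparations.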